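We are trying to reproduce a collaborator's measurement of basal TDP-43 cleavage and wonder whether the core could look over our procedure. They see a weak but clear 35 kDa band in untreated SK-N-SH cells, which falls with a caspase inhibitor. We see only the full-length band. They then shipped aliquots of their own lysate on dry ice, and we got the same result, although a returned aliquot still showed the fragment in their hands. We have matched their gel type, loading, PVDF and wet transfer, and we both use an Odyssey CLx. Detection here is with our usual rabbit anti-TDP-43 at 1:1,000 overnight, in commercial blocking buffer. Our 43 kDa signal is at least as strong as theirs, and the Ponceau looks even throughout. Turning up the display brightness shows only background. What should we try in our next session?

The likeliest difference is your primary antibody, so ask your collaborators for an aliquot of theirs, with its catalogue number, lot and dilution. Your lysate exchange has already placed the problem in blotting or detection. Check whether your rabbit is Proteintech 10782-2-AP, which can give an excellent full-length band yet miss the basal 35 kDa fragment, even though its immunogen overlaps it. The mouse monoclonal Abcam ab57105 is a better starting choice, at 1:1,000 overnight at 4°C. This varies between labs, so compare before switching. An antibody against the extreme N-terminus will also miss the fragment, because caspase cleavage removes roughly the first 89 residues.

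Next session, run their lysate and yours on duplicate halves of one membrane, probing one with your antibody and one with theirs (or ab57105) under identical conditions, each with its matching secondary. Include a positive control, such as cells treated with 1 µM staurosporine for 4 to 6 hours. If only the new antibody shows the basal fragment, switch to it. If yours detects the induced fragment but misses the basal one, the issue is sensitivity. Trying 1:500 with more lysate may help, but changing antibody is the better bet.

If neither shows the basal band, blocking is the next suspect, because blockers can suppress weak bands or hide them in background. Copy their blocker, antibody diluent, secondary and washes, and use low-fluorescence PVDF with detection at 800 nm. Check too that no cut in the membrane falls near 35 kDa.

Should that fail, exchange unprobed membranes to separate transfer from detection. Once the band appears, confirm that it falls with both the caspase inhibitor and TDP-43 knockdown.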